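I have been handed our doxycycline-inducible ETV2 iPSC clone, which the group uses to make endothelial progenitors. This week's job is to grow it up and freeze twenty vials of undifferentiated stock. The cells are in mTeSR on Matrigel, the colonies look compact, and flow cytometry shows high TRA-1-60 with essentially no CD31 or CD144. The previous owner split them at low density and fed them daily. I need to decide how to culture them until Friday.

The vials must contain undifferentiated cells, so I will not be switching on ETV2. Insulin becomes a problem when ETV2 alone is driving conversion. For that job, I would seed to near confluence and give doxycycline in plain DMEM/F12, accepting some cell loss for high purity. This week I need growth and pluripotency, which mTeSR and its insulin support. The absent endothelial markers are exactly what I want. I will keep the usual splits, feed mTeSR daily without doxycycline, and freeze healthy cultures before they become confluent.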